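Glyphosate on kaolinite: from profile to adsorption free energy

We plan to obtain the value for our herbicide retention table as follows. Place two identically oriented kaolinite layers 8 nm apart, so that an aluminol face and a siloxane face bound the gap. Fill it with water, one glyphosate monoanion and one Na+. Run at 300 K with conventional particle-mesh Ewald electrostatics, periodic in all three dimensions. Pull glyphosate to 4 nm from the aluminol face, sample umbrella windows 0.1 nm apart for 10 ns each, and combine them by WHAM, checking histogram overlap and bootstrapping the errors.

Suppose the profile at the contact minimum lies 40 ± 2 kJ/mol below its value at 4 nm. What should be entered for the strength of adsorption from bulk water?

The subtraction gives an adsorption free energy only if glyphosate at 4 nm is in field-free bulk water. That distance would normally be ample, but each kaolinite layer has a dipole perpendicular to its faces, and your two layers point the same way. Conventional three-dimensional Ewald summation forces the potential to repeat across the box, so the potential step across the clay is offset by a field through the rest of the cell, including the water. Pulling an anion away then includes work against that field.

Could screening make this negligible? Water reduces the field greatly but doesn't eliminate it, and a single Na+ provides no bulk electrolyte. Just 0.005 V/nm over 4 nm contributes about 2 kJ/mol, your entire error bar. The bare step across such polar layers is on the order of volts or more, so a residual field of several hundredths to a tenth of a volt per nanometre is plausible. As a rough estimate, that contributes 10 to 40 kJ/mol. It should draw the anion toward the aluminol face and exaggerate binding. Overlap and bootstrapping cannot reveal this, because every window shares the bias.

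Look at your existing trajectories between about 2 and 4 nm. I expect a sloping profile and net water orientation where both should have died away. Subtracting that slope would give only a rough correction, since the field also alters interfacial water and glyphosate's orientation.

I wouldn't enter −40 ± 2 kJ/mol. Adsorption is probably substantially weaker, and the value needs a rerun. Either add vacuum outside the clay and apply a slab dipole correction, or use oppositely oriented layers so that the dipoles cancel. Confirm a flat plateau and unpolarized central water, then integrate the Boltzmann factor over the bound well and report the result with its standard state, specifying the monoanion on the aluminol face.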